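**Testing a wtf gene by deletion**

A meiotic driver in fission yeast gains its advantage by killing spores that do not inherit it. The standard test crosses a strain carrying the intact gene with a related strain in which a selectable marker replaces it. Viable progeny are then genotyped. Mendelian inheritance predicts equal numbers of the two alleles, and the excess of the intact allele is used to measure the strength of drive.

That excess also depends on the rest of the wtf family. Gene conversion in a routine cross can give a paralog enough driver sequence to neutralize the poison, so nominally isogenic parents need not be equivalent. A fully effective, unlinked suppressor in one parent rescues about half of the spores that would have died. Present in both parents, it hides drive altogether.

Parental verification should therefore extend beyond the target and markers. Rank paralogs by protein similarity to the poison, concentrating on close antidote-only genes, which lack the short transcript or its start codon. Amplify the target locus and each candidate from both strains to be mated, using unique flanking primers, and sequence them end to end. Align the alleles with their references, each other and the driver, noting copied tracts, repeat counts and C-terminal changes. Replace any suspect stock, or delete the locus in both parents.

The laboratory frequency of these events is unknown, and a sequence match does not prove suppression. Crosses with and without the candidate provide the test.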